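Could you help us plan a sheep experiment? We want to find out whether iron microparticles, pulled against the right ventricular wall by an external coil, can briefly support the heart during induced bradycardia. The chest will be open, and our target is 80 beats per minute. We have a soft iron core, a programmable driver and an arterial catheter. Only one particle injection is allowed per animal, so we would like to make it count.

Most people would first protect that single dose by keeping the magnet partly on between beats, or by making the gaps very short. Both choices save particles at the expense of almost all capture. The likely explanation is that a beat needs a fresh impact, which particles held against the wall cannot deliver.

Plan on losing some of the dose. Gather it under constant current while injecting and for 30–60 seconds more. Then give a square pulse of 50 ms followed by 700 ms with no field, trying twice the collection current first. Measure the current to make sure it falls to zero, and check with a field probe that the core retains little magnetism.

Judge success by arterial beats locked to the pulses, and monitor coil temperature. If you try another program and it never captures, return to brief pulses with full release before concluding that the dose has gone.

Washout may matter less in a large heart, but the evidence is thin, so let your pressure trace establish how long support lasts.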